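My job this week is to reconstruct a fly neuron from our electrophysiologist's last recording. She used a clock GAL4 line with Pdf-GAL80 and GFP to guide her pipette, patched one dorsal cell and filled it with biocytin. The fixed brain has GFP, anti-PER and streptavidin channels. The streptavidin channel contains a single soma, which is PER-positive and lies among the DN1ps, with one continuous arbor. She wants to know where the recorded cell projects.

The natural first move is to start at the filled soma and trace everything connected to it. Does the GAL80 in this cross give me any reason to do more?

It would if I were assigning GFP fibers. GAL80 can leave whole groups labeled even though they express the gene that supplies its promoter. I would then keep all the parent driver's cell types in play until I saw them silenced, account for the survivors' known branches, and check the rest with a cleaner line.

My tracing signal, however, came through a pipette, and it occupies one cell. Whether the PDF neurons still make GFP has no bearing on who owns a biocytin-filled branch.

I will therefore go ahead and build the skeleton from the streptavidin channel, checking branch points section by section. Soma position and PER give me the cell's identity. I will flag any tips where the fill fades, note the regions that the branches reach, and send her the reconstruction as the arbor of the recorded DN1p.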